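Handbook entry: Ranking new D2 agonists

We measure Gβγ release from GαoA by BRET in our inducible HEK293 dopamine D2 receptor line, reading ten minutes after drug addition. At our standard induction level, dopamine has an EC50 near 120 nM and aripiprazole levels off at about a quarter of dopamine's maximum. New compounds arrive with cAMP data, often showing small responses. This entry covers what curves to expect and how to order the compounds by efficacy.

Expect partial curves for weak agonists, and rank them by their fitted maxima.

1. Run dopamine and aripiprazole on every plate. When receptors are plentiful and coupling is efficient, dopamine acts at a few nanomolar and even weak agonists fill the GαoA signal. Here dopamine is far less potent and aripiprazole is clearly partial, so plateau height still reports efficacy.
2. Titrate each compound to about 10 µM and read at ten minutes. A fixed time keeps the curves comparable.
3. Subtract vehicle and divide by dopamine's maximal response on the same plate. This removes differences in signal size between plates.
4. Fit a logistic curve with the top left free, because the top is the quantity you want. Flag any curve that has not levelled off.
5. Order compounds by their maxima, with confidence intervals from independent experiments. No additional assay is needed to rank those that are clearly partial.

Coupling varies between labs and with expression, so confirm that both controls hold their usual values whenever the cells or induction conditions change.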